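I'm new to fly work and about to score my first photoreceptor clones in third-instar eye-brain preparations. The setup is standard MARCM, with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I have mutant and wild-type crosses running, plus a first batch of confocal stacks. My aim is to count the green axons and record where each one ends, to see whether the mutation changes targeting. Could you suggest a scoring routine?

Expect one green bundle through the optic stalk even when there are no clones. This is Bolwig's nerve, the larval optic nerve, which stays labeled despite Tub-Gal80. Counting everything green would add a false deep projection to each hemisphere.

Get to know it in full-genotype larvae given no heat shock, since GFP-negative larvae cannot show it. Documentation is limited, so this also confirms the pattern in your hands.

Then start each stack by finding and excluding the nerve. It travels from near the mouth hooks across the disc to the larval optic neuropil, and has no disc cell bodies. If you see none, check for damage, shallow imaging or a lost driver or reporter.

Keep clones sparse, image from disc to lobe, and count only axons connected to green disc cells. Type them with Senseless for R8 and Ro-tau-lacZ for R2-R5, remembering that the nerve carries lacZ too. Score controls the same way, as occasional R2-R5 axons overshoot normally.

Clone-free samples should total zero. Question Gal80 when the whole photoreceptor field lights up.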